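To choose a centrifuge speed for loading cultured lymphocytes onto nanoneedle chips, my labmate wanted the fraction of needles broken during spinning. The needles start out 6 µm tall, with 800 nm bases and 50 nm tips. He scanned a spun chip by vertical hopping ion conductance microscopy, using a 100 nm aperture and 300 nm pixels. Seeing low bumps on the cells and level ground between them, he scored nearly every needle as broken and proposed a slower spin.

Rescan with the pipette and its hopping axis tilted toward the needle walls before scoring any breakage. The present map cannot distinguish a missing needle from an intact one.

An undamaged wall lies arctan[(800 − 50)/(2 × 6000)] = 3.6° from vertical. A pipette descending beside it loses hardly any current and may first meet the setpoint at the substrate. The tip offers little help, being half the aperture's width and a sixth of the pixel spacing. His scoring assumed that survivors would appear as blurred 6 µm peaks, yet their entire height can go unrecorded. The bumps are equally ambiguous, since they could be stumps or membrane around intact needles whose protruding tips were missed. Denser sampling would not improve sensitivity to the walls.

I recommend repeating the measurement as follows.

1. Set the approach to about θ = 35° above the chip, and determine the noise there with a calibration grid.
2. For isolated needles of height H, retract by more than H/sin θ, about 10.5 µm. Check that the actuator has enough travel, including clearance for cells.
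3. Test the aperture, setpoint and pixel size on an unspun array known to be intact, then examine it for damage. Support for this effect comes from few images, and sideways contact has not been ruled out.
4. Scan spun chips in several rotations, because each needle shadows H/tan θ, about 8.6 µm.
5. Correct the slope and transform the step-like profiles into substrate coordinates. With w measured back along the pipette and u perpendicular and upward, use w sin θ + u cos θ for height.
6. Verify shapes and spacing by electron microscopy.

He can then divide the number of confirmed broken needles by the number of positions he could assess, listing those hidden by cells or shadows as unresolved. Until then, these scans give him no reason to change the speed.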